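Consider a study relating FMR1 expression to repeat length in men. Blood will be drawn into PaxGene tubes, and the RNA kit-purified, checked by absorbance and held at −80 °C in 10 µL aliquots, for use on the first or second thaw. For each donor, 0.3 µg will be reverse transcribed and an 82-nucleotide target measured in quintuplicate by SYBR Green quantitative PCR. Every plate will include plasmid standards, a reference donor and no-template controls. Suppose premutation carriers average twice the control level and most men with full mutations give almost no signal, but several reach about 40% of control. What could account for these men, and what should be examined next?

A full mutation silences FMR1 through methylation, so repeat length alone does not guarantee an absence of transcript. Some men carry a proportion of cells with premutation alleles, and others have full expansions that remain partly unmethylated. Both kinds of mosaicism are common. If active cells express at twice the control level, as the carriers here do, roughly one fifth of the blood cells would suffice to give 40%.

If that reading proved wrong despite satisfactory controls, the likeliest hidden cause would be genomic DNA. A silenced gene still amplifies, and if the 82-nucleotide target lies within one exon, its product would be identical to that from cDNA. Absorbance, plasmid standards, the reference donor and no-template wells would all miss this. However, the standard PaxGene purification includes DNase, and the near-zero results in most full-mutation men show that general carryover is negligible. Even 1% DNA in 0.3 µg supplies only about 500 copies of a male X-linked gene to the entire reverse transcription. Reaching 40% of normal expression would probably require substantial digestion failures in those particular preparations, which is possible but less likely than mosaicism.

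Storage is a poor explanation. One or two thaws should do little to purified RNA, and degradation would lower the signal rather than create it in a silenced sample.

These men most probably have size or methylation mosaicism with real residual transcription. After a quick check of their RNA without reverse transcriptase, the next step is to examine their blood DNA by methylation-sensitive Southern blot, or by repeat-sizing and methylation PCR, looking for premutation alleles or unmethylated full expansions. The unmethylated fraction should broadly track the mRNA level. FMRP measurement would then show the functional consequence, because long repeats translate poorly and 40% mRNA need not mean 40% protein.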